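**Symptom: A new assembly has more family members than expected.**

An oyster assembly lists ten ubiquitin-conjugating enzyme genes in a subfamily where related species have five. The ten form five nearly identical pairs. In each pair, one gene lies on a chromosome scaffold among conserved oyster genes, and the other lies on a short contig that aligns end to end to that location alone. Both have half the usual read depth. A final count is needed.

**Remedy:** Extra host-like genes can come from a large integrated DNA virus when they lie within a repeated element, whose copies really exist and can show normal depth. Here, each pair shares one ordinary host location and splits one locus's coverage between its members. That indicates uncollapsed haplotypes, so viral reconstruction is unnecessary.

Mark the short contigs as alternate haplotypes, remove them from the primary assembly, and remap the reads. Confirm that depth at the retained genes rises to the genome average. Then report five loci, treating each pair as alleles.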